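Does a failure to bind mean that there is nothing to bind? Certain antibody fragments attach to lone subunits of the HIV envelope protein, yet leave its closed, three-part assemblies bare. The site is probably covered by neighbouring subunits, since a more open assembly can be bound intact.

Clumps of huntingtin protein offer a similar puzzle. One antibody draws a ring around a dark centre, while another stains the whole clump. The centre holds protein, but the first antibody's site is probably less available there. In both cases, arrangement seems to govern what gets detected.

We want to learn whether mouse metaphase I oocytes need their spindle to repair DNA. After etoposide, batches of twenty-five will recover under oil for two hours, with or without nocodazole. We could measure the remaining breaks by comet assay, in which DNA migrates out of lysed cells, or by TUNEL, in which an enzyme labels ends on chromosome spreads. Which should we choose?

TUNEL's enzyme, like those antibodies, must get at a site within a larger structure. If that structure closes off ends in one group, that group will seem to have repaired more.

Choose the comet assay. Damaged bivalents recovering without microtubules become disorganised, and their TUNEL signal can drop beneath that of repairing controls while damage persists, probably through under-labelling. Because this requires both insults, drug-only and freshly damaged samples give false reassurance. Run comets on undamaged, freshly damaged and recovered oocytes in each medium. Use the alkaline version, adding a neutral one for claims about double-strand breaks.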